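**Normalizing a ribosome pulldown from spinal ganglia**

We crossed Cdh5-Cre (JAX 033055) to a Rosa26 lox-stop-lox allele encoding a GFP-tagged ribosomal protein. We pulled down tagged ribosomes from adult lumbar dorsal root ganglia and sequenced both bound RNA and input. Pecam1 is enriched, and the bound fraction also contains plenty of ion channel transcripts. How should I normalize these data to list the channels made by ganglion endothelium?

**Best answer**

A Cre-activated tag marks cells that have ever expressed Cre, along with their descendants. With your strain, that includes nearly all dorsal root and nodose ganglion neurons, probably because the Cdh5 promoter is briefly active in their embryonic lineage. Your pulldown therefore probably mixes neuronal and endothelial ribosomes. Pecam1 enrichment cannot establish purity, and normalization cannot tell you which cell supplied a transcript.

Section ganglia from several untreated adults and stain for NeuN and CD31. Count the fraction of neurons carrying GFP, using vessels as the positive control and reporter-negative littermates to set background. The evidence comes from one Rosa26 allele, so yours needs this check. Finding no Cdh5 RNA in adult neurons would settle nothing, because excision is permanent.

If neurons carry the tag, repeat the pulldown with the same allele and Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons. Confirm vessel tagging in both crosses. Channels recovered only with Cdh5-Cre are probably neuronal. Localize the remaining candidates in sections, since both drivers also reach macrophages.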